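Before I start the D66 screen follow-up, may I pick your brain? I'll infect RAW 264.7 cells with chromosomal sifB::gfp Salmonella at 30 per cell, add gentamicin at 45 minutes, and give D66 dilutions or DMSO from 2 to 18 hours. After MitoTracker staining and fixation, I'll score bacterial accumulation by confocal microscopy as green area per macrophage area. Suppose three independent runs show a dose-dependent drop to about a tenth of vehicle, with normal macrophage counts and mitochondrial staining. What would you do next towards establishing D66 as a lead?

My first thought is about what green area actually measures. The sifB promoter responds to the vacuolar environment through the SPI-2 regulatory system, so a compound that blocked this signalling could dim the bacteria without removing them. To explain the whole result, though, D66 would have to push about nine-tenths of the bacterial area below threshold while leaving growth intact. That is possible, particularly with dosing from two hours, but SPI-2 activity also supports replication in macrophages, so shutting it down would probably reduce numbers too. An effect confined to sifB or GFP is less likely, and nothing here points to one. Meanwhile, Salmonella can multiply roughly tenfold or more in RAW 264.7 cells over this period, so growth arrest alone could produce the drop.

I also wonder whether damaged macrophages could be detaching or letting gentamicin in. It would take substantial damage to account for a tenfold change, and normal cell counts and mitochondrial staining argue against that. Subtler help from gentamicin remains possible, but I have no particular reason to suspect it.

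I would therefore read this as a credible hit that most likely restricts intracellular Salmonella, and my next step would be to repeat the dose series with washing, macrophage lysis and plating for colony-forming units at 2 and 18 hours. I expect fewer colonies than with vehicle, although not necessarily exactly tenfold fewer. That confirms the effect independently of GFP, and the two-hour baseline distinguishes growth arrest from net killing. I would then confirm activity with fresh, purity-checked compound in primary macrophages and compare its potency with its toxic concentration. Testing in standard broth and in acidic, low-magnesium medium would begin to show whether it acts directly on the bacteria. If the selectivity window is good, I would move on to solubility, stability, pharmacokinetics and tolerability before a mouse efficacy study.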